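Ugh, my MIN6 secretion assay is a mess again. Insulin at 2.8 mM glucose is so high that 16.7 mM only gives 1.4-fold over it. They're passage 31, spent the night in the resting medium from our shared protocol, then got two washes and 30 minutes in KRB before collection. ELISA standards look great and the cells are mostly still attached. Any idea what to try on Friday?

My first suspect is the overnight rest, so check that recipe. Low glucose or no serum can leave MIN6 stressed and leaky, while diazoxide lets insulin accumulate and could raise release after washout. For Friday, I'd do this:

1. On Thursday, leave half the wells in complete growth medium and rest the others as usual. A lower basal in the unrested wells implicates the resting medium.

2. Test carryover, the next likeliest cause. In each half, compare your current routine with two 45-minute preincubations in 2.8 mM glucose KRB, discarding both. Use warm buffer at pH 7.4 with 0.1% fatty-acid-free BSA.

3. Collect for an hour in fresh KRB at 2.8 or 16.7 mM, in triplicate. Include wells with 30 mM KCl and others with 250 µM diazoxide, both at low glucose.

4. Spin samples at 300 g for five minutes and assay only the top portion, since even a few detached cells carry lots of insulin. Normalise to acid-ethanol-extracted content.

If diazoxide lowers basal release, the cells are electrically active at low glucose. If it doesn't, suspect leakage or carryover. Should every condition stay below twofold, especially with a good KCl response, thaw an earlier vial, because MIN6 often lose glucose responsiveness from around passage 30 to 40.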